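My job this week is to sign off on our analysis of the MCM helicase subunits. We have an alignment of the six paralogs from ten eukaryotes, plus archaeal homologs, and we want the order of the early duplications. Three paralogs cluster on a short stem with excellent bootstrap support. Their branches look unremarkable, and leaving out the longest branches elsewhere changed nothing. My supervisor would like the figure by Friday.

I must first rank divergence without using our tree, peel away the fastest sequences repeatedly, and see whether these three paralogs are simply what remains. Slow proteins can cluster through ancestral similarity when their real sisters are attracted elsewhere. Bootstrapping reproduces that bias, and one pruning can miss it.

For one ranking, I'll score substitutions unique to each sequence at almost constant positions. For another, I'll insert 100 random sequences individually, matching alignment length and average composition, with 20 parsimony addition orders apiece. Any tip or group drawing 5% or more counts as divergent and goes out before the next pass. I expect four passes, relying on rank order once chance hits approach that level. Afterward I'll recheck using only each remaining paralog's slowest copy.

Should the trio score lowest throughout, the legend will say that we cannot tell this node from an artifact. That wouldn't refute it, and the procedure is only lightly tested, so I'll seek shared indels too. If neither rate nor function predicts it, and it withstands model and sampling changes, I'll approve it provisionally.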